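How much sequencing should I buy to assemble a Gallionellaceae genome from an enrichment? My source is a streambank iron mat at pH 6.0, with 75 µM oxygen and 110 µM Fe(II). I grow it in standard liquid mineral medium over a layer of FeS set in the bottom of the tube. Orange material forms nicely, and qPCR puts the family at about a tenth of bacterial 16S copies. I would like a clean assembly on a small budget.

Improve the culture before ordering. Required bases equal genome size times coverage, divided by the target's share of DNA. A 3 Mb genome at 100-fold coverage needs 3 Gb at a tenth, but 0.6 Gb at half. Your 16S ratio only approximates that share.

Your cells are probably falling with the orange oxides onto FeS, where hardly any oxygen remains. Rebuild the tubes with a plain 0.5% agarose floor, 1–2 mL per 10 mL tube. Tip each to 45° and solidify 0.5–0.8 mL of sterile FeS gel (1:1 suspension and medium, 1.3% agarose) to one side, keeping a shelf of floor uncovered.

Add 4 mL of liquid medium reformulated to the stream site's Na, K, Mg, Ca, pH and alkalinity, with air overhead. Confirm in blanks that the shelf approaches your field oxygen and Fe(II), altering depth or plug size if needed.

Restart from mat diluted 10^-4 to 10^-6, and grow it for a fortnight in the dark at field temperature. Gains vary and the evidence covers few habitats, so repeat qPCR on shelf material and budget from that.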